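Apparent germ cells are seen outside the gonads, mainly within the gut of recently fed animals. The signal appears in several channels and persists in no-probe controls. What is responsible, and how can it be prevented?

This is almost certainly autofluorescence from food in the gut. Digestive cells take up the meal into rounded inclusions that can pass for labelled cells, and liver, the usual planarian food, fluoresces across a broad range. Persistence without probe rules out hybridization as the source.

The best prevention is starvation before fixation. Assuming these are planarians, allow 7 days, or 10 to 14 for large adults, and change the water after the last feed and every few days thereafter. Keep the interval consistent and avoid going much longer, since prolonged starvation makes the gonads regress.

If some signal remains, bleach before hybridization in 5% formamide, 1.2% hydrogen peroxide and 0.5× SSC under bright light for about two hours. After signal development, you can also quench for an hour in 10 mM copper sulfate with 50 mM ammonium acetate at pH 5. This may rescue existing samples, but test a few first because it can dim real signal. If you use tyramide and the spots disappear when it is omitted, quench endogenous peroxidase too.

For imaging, put the germline probe in far red, where autofluorescence is usually weaker, and record an unused channel alongside it. Count only cells with signal confined to the probe channel and surrounding a DAPI nucleus.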